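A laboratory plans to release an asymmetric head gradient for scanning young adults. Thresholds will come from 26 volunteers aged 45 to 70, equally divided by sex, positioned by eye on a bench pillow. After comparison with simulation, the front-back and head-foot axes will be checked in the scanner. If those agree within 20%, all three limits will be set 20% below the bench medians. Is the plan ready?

An unrepresentative sex ratio might be suspected, but this group is evenly split.

Look instead at what the check omits. Verifying part of a system supports the remainder only if all parts respond alike to the change in conditions. Otherwise the most sensitive part can fail unnoticed.

The omitted left-right axis stimulates the nose and forehead, whereas the others mainly affect the shoulders and chest. Its threshold rises fastest with age and footward displacement, and this plan combines older volunteers with placement that probably errs outward. The released limit could exceed the users' median threshold.

The plan is not ready. The left-right threshold can drop by 35–40% in the scanner despite agreement between bench and simulation, although that size rests on one coil. Test this axis first, in 20–30 young adults, using the working RF coil at deepest insertion. Confirm the glabella's distance from isocenter on localizers, since one centimeter may be worth 20 mT/m. Find first sensation at several rise times, repeat at 2 and 4 cm footward, and derive the limit from the deepest position.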